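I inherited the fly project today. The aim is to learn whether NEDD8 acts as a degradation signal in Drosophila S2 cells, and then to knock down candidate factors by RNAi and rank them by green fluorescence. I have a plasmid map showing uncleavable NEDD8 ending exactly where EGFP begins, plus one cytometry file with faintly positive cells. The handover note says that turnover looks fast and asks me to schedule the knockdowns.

I can't infer fast turnover from faint cells. In mammalian cells this exact arrangement leaves GFP close to dark, so most stabilization never registers on a cytometer. I don't know whether fly cells share the problem, but if they do, my best knockdowns could look like failures.

My first job is therefore to clone a version with eight spacer residues between the domains. That should give it the best chance of being both bright and short-lived.

Next I need light per amount of protein, measured in S2 cells. I'll run the old construct, the new one and a dependable destabilized GFP, each with and without the E1 inhibitor MLN7243. I'll start from the mammalian conditions of 10 µM for two to three hours and confirm that the bands actually strengthen. For each construct, I'll divide the added mean fluorescence by the added band intensity, using one unsaturated blot.

If the spaced version approaches the reference and still decays quickly in cycloheximide, I'll book the RNAi. If it is severalfold weaker, I'll try another spacer or rank by blot.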